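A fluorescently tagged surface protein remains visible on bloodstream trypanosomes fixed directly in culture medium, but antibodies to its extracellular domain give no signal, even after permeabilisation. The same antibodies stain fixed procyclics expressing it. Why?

The likeliest explanation is that the VSG coat hides the epitopes. Bloodstream forms carry about ten million tightly packed VSG molecules, which can keep antibodies away from smaller proteins between them. Cells fixed directly in medium are usually still warm, which seems to crosslink the mobile VSG over those proteins, whereas fixing at 0°C probably locks in gaps. Fixing in medium can also attach serum proteins on top. Detergent removes lipid but leaves this protein mesh largely intact. The fluorescent tag needs no antibody access, while procyclics have a more accessible procyclin coat.

I would compare three preparations, keeping procyclics as the positive control:

- Chill cells with five volumes of ice-cold PBS with glucose, wash cold, then fix in 3% formaldehyde at 0°C for 10 minutes. This is my first choice, though it may not suit every protein. Fix some washed cells at 37°C to separate temperature from serum effects.
- Fix washed cells in methanol at minus 20°C for 10 minutes, which disrupts the coat without crosslinking it, although it may quench the tag.
- Treat your usual fixed cells with 10 mM citrate, pH 6, at 95°C for 10 minutes to retrieve epitopes, imaging the tag beforehand.

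If all remain negative, blot both stages with antibodies against the tag and the extracellular domain. A smaller tagged fragment in bloodstream forms suggests that the domain has been cleaved off. A larger band that reacts with your antibody only after PNGase F treatment points to masking by stage-specific glycans.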